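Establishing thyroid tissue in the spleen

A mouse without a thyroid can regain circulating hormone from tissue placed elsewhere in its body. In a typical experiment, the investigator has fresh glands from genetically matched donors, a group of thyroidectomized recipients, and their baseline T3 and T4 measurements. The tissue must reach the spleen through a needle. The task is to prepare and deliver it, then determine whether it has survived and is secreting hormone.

The most important decision is to use the largest pieces that can be injected safely. Mincing to 0.2–0.3 mm seems sensible because it shortens the path for oxygen. However, the spleen perfuses grafts in about two days, and 0.5–0.7 mm pieces persist while 0.2 mm pieces tend to vanish within a month.

A plausible but untested explanation is injury to follicles and capillaries at cut surfaces. For width d and damage depth t, the undamaged fraction is about (1 − 2t/d)³. If t is 0.05 mm, only 13% of a 0.2 mm piece escapes injury, against 63% of a 0.7 mm piece.

1. One week beforehand, relocate the spleen under the skin with its vessels intact.
2. Cut each lobe into roughly three pieces and trim them to 0.7 mm. Anything larger risks bleeding from this thin organ.
3. Suspend 1.5 mg, or roughly four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid.
4. Deliver them through a 20G needle. They compress through its roughly 0.6 mm bore without further cutting.
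5. Should pilot animals bleed, change to 0.5 mm pieces and a 23G needle.
6. Measure T3 and T4, which should normalize by about four weeks. A fall after splenectomy confirms their source.
7. At four weeks, section the spleen serially and count follicles every 50–75 µm, assessing colloid, epithelial integrity, and necrosis. Counts rise between weeks two and eight after an initial decline, so an early dip does not establish failure.

Frozen tissue recovers more slowly, and genetically mismatched tissue is rejected. These sizes may not suit muscle or subcutaneous sites, where necrosis can be extensive.

The 0.7 mm width is a practical ceiling rather than a proven optimum, and neither the carrier nor relocation is known to be essential. Evidence is sparse, narrow needles may contribute to the loss of small fragments, and laboratories report mixed outcomes. Check locally by comparing sizes at equal mass.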